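How much does a clean negative control prove? The mouse driver γGT-Cre is used to delete genes in kidney, and a limb bone can show no deletion. The spine, which has different embryonic origins, may nevertheless be affected, possibly producing deformities that are ascribed to the kidney. Specificity extends only as far as anyone has looked, and whatever is selected beyond that boundary contributes under the target's name.

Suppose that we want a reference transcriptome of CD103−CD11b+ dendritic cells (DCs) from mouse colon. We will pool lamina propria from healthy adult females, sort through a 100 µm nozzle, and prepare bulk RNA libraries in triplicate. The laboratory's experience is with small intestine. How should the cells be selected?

The small intestine is like the reassuring limb bone, since standard CD64−CD24+ gates work there. The colon is the unexamined spine. It harbours macrophages that express MHCII, CD11c and CD24 but lack CD64, F4/80, CD88 and CX3CR1. Their transcripts, including abundant Il6, would enter the reference as DC genes.

Unlike spine and kidney, these cells cannot be dissected apart, so they must be separated by staining. About 30% of the conventional gate is CD14+, including both the macrophages and a real DC subset, which a CD14 dump would erase from the reference. After the usual gates, therefore, display CD14 against CD26. Use CD103+ DCs as the CD14−CD26+ landmark and conventional macrophages as the CD14+CD26− landmark. Leave out CD14+CD26− cells, and make separate libraries from CD14−CD26+ and CD14+CD26+ DCs.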